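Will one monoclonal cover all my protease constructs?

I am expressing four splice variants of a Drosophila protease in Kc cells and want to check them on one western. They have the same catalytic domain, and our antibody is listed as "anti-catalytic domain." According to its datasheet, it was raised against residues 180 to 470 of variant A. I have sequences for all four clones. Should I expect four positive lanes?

You cannot tell until you check what residues 180 to 470 include. If they extend into a spliced tail, your antibody might bind outside the catalytic domain and miss some variants.

Convert the clones to protein sequences, count identical ones as a single case, and align them across that entire range. Predict a band wherever the full range is present. A variant that diverges partway is only a maybe, although even a short shared piece of tail could hold the epitope. Test those with tags, so you can distinguish failed recognition from failed expression.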